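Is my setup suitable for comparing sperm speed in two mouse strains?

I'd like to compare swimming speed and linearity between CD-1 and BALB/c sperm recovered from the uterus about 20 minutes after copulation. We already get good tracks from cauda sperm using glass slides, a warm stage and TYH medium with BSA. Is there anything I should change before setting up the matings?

Change the surface. BSA protects cauda sperm, but expect most freshly ejaculated sperm to stick to glass by their heads. They keep beating, so a stickier strain can look like a poorer swimmer.

Try dipping warm, clean slides and coverslips in molten 0.5–1% aqueous agarose, then drain, dry and rehydrate with 37°C medium. Success isn't guaranteed, so split a fresh uterine sample between coated and untreated chambers and count motile cells whose heads catch, even briefly. You want about 10% or fewer, with beating unimpaired. Cauda sperm stick too rarely to test this.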